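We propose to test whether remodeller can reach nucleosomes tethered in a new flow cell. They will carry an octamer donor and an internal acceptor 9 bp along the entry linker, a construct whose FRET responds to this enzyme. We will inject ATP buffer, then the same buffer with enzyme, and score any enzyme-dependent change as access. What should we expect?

The dye will be drawn into a tight interface, where added bulk can hinder movement. Entry-side dyes may thus cause failed pulls that resemble reversals. Reports conflict, so a claim about sliding would need a gel comparison with unlabelled nucleosomes. It would also need ATP-free controls, since binding can give half the rise and equally frequent resets.

You, however, ask only whether enzyme arrives. Binding, a failed pull and true sliding all require its arrival, so confusing them cannot change your answer. If the nucleosomes are accessible, expect gradual rises after enzyme injection, perhaps with abrupt resets. Run the test as proposed, and count changes beyond the buffer recording as access.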